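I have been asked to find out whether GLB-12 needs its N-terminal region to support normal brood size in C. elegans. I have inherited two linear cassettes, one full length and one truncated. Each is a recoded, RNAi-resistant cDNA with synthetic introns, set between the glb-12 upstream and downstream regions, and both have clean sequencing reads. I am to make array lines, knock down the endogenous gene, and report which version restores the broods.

Ordinarily I would inject each cassette with a marker and count progeny, but an unexpressed protein would then look nonfunctional. These flanks need the native introns for somatic gonad expression, and synthetic ones won't do. Without recloning, I'll add purified PCR products covering intron 1, introns 2 and 3, and intron 4, each at 2–6 ng/µL, to either cassette at 25 ng/µL. Both mixes must get them. The benefit hasn't been quantified, so I'll confirm somatic gonad expression, using tagged versions if necessary, before blaming any failed rescue on the truncation.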